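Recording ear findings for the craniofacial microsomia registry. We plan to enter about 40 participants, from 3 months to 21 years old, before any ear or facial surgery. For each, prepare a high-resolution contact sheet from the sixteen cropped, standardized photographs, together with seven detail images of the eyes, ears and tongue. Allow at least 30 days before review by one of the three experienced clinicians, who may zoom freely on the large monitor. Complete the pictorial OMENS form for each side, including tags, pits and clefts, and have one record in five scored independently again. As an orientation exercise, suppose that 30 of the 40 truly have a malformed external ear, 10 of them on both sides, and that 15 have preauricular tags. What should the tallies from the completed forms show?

The pictorial OMENS form asks the reviewer to match each side of the face to illustrated grades, with associated findings such as tags recorded separately. The external ear suits this method well because its size, shape and missing parts are surface features, visible in standardized lateral views and close-ups. Preauricular tags project from the skin and are similarly easy to see. Since participants are photographed before surgery, no ears will have been reconstructed and no tags excised.

Cropping or reduction to a contact sheet could hide a small finding if the reviewer had only thumbnails. Here the sheet is high resolution, the ears have their own detail images, and the reviewer can zoom freely, so even an infant's tag should be visible. The 30-day interval limits recall of the participant and takes nothing away from the photographic record.

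The completed forms should therefore show about 30 of 40 participants, or 75%, with a malformed external ear. Of these, 20 should be affected on one side and 10 on both, leaving 10 participants with two normally formed ears. Counted by side, that is 40 malformed ears out of 80, or 50%. Preauricular tags should be recorded in about 15 of 40 participants, or 37.5%. Tags can accompany either a normal or a malformed ear, so these 15 should not be added to the 30. The number of sides with tags cannot be derived from the figures supplied.

The eight records scored a second time should agree closely on whether a malformation or tag is present. An occasional borderline ear may be called differently, or placed in an adjacent severity grade, but this should shift the totals by no more than a case or two. Count each participant once in the registry totals, and label every tally as either per participant or per ear.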